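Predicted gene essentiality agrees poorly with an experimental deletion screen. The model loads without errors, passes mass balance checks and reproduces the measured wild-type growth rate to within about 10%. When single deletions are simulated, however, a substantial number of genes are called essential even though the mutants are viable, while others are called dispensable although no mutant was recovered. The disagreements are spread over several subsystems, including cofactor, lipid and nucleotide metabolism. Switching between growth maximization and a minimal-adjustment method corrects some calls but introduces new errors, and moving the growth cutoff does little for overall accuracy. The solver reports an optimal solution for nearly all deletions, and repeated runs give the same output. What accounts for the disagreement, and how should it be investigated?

The likeliest cause is the model's biological content, especially its biomass reaction. Matching wild-type growth mainly tests carbon and energy yields, whereas essentiality depends on which products are required and which routes supply them. Further solver or cutoff tuning is unlikely to help.

Check biomass first. Including dispensable lipids makes their genes falsely essential, while omitting required cofactors makes whole pathways falsely dispensable. Next, match the simulated medium to the screen, including vitamins, bases and fatty acids from complex ingredients. Then examine gene rules and network structure. Missing isozymes or salvage routes create false lethals, while unexpressed paralogues and wrongly reversible reactions create false rescues.

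To separate these causes, take each falsely essential knockout and maximize production of each biomass precursor in turn. Ask whether the blocked compound is dispensable, supplied by the medium or made another way. For each falsely dispensable gene, block its reactions directly. If growth stops, suspect the gene rule. If it continues, look for a bypass or a missing biomass requirement.

Remaining errors may reflect regulation, toxic intermediates or the screen itself, since slow growers can be missed and apparently viable mutants can retain gene function. Check these against an independent screen or fresh deletions. A few errors unique to minimal adjustment may arise because flux distances depend on how each reaction's coefficients are scaled. Recheck those by minimizing changes in metabolite turnover (each metabolite's total production), which is independent of that scaling.

Make one evidence-based change at a time, and score it on held-out genes using the Matthews correlation coefficient, because dispensable genes dominate overall accuracy.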